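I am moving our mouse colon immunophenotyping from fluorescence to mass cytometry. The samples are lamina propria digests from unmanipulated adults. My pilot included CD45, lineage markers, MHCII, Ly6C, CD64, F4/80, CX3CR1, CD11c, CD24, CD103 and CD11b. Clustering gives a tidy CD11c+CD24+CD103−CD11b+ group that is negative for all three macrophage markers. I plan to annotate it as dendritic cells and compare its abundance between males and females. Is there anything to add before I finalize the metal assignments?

**Best answer:** Yes, assign one metal to CD14 and another to CD26. Your cluster probably contains two kinds of dendritic cell (DC) plus a macrophage population, and the algorithm has no marker that reliably separates them.

These unusual colonic macrophages share MHCII, CD11c, CD11b and CD24 with DCs and are negative for CD64, F4/80, CX3CR1 and even CD88. That holds whether the antibody carries a dye or a metal. Something like 30% of a population defined your way is CD14+, made up of these macrophages and genuine colon-specific DCs. Keeping everything overcounts DCs, whereas deleting everything CD14+ undercounts them.

Here is how I would run it:

1. Dissect equivalent regions in both sexes. Both CD14+ subsets are common distally, and the macrophages are also prominent proximally.
2. Stain with the expanded panel, including CD88 if you can, to improve removal of ordinary macrophages and transitioning monocytes.
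3. After routine bead and doublet cleanup, take live, lineage-negative CD45+MHCII+ events that are negative for Ly6C, CD64 and CD88. Do not filter on CD14.
4. Restrict to CD11c+CD24+ and then CD103−CD11b+ events.
5. Inspect a biaxial CD14/CD26 plot even if clustering returns one group. Draw cutoffs from staining controls and two internal references: CD103+ DCs are CD14−CD26+, and conventional macrophages are CD14+CD26−.
6. Annotate CD14−CD26+ events as conventional DCs, double positives as colon-specific DCs, and CD14+CD26− events as atypical macrophages.
7. Multiply each animal's parent abundance by its measured fraction in the two DC gates. A flat 30% deduction would be wrong.

Call the pilot cluster "CD64−CD103−CD11b+ mononuclear phagocytes," and note that it probably overstates DCs.

The supporting evidence is from one group and does not cover inflamed or human tissue. Since mass cytometry destroys the cells, check your labels with a parallel fluorescence sort, looking for vacuoles and strong phagocytosis in the CD14+CD26− fraction.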